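A hundred thousand bases of one sequence, repeated head to tail, can sit in a slug genome without the standard repeat-finding software flagging them. It searches for dispersed elements and short units, and long arrays fit neither description. You still get a respectable percentage, but it takes a second kind of search to reveal the shortfall. What looked like a total was only the share that the tool could recognise.

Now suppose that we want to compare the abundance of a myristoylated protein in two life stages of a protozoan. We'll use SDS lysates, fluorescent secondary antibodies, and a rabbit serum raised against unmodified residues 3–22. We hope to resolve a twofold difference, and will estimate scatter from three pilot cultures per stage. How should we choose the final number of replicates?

Before calculating anything, notice that we too are asking a narrow search for a grand total. Whatever falls outside its criteria will be omitted from every replicate alike. Our serum is the software, and the lipid-bearing molecules may be the arrays. A modest, reproducible band could represent just the unmodified minority, and we'd be calculating power for the wrong quantity.

Genomes can't tell us how antibodies behave, so here is the particular fact. A polyclonal against an unmodified N-terminal peptide can barely register myristoylated protein, even unfolded, even when the peptide starts after Gly2. That comes from one antiserum, and ours may differ.

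So put a calibration ahead of the pilot. Express the protein with and without N-myristoyltransferase, verify the extra 210 daltons, and blot dilutions of each. Divide serum signal by total-protein stain in the linear range. If the forms agree, keep the serum. Otherwise, switch to an antibody against a distant epitope, and choose your replicate number from the scatter that it gives.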